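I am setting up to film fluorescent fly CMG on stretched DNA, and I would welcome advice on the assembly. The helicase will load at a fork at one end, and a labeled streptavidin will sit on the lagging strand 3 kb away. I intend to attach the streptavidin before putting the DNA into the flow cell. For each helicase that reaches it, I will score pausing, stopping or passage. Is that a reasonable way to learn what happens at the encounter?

Your obstacle is 3 kb from the loading site, and you will watch each helicase arrive. Pre-binding causes trouble on short forks, where a roadblock present during loading can halve bulk unwinding and look like a block to movement. Here CMG loads far from the streptavidin, and a helicase that fails to load never enters your count.

Attach the streptavidin beforehand, as planned. Then load CMG, supply ATP, and score the encounters at which the streptavidin signal is present on arrival. Read those outcomes as the behavior of moving helicases.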